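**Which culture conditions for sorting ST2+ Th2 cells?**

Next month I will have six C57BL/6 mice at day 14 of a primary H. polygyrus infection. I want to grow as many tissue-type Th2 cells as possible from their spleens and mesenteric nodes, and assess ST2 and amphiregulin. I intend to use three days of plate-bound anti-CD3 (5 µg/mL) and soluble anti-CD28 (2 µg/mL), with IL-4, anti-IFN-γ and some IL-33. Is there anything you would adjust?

**Best answer**

Drop the anti-CD3/CD28, and leave out the IL-4 and anti-IFN-γ too. Your cells will have been primed in the mouse, and IL-2 with IL-33 is enough to generate the population you want.

Your planned conditions lower both the percentage and the absolute number of ST2+ Th2 cells. This is easy to miss, because GATA3+ cells grow vigorously under standard polarization while producing almost no ST2 or amphiregulin. Including IL-33 recovers only a little. The activating antibodies are the main inhibitor. They might turn down ST2 within cells, or cause the responders to die or be crowded out, but omitting them works in any of those cases.

Here is what to do:

1. Harvest the spleens and mesenteric nodes on day 14 and isolate total CD4+ cells. Avoid a naive-cell kit, which would discard the primed cells you need.
2. Resuspend at 0.5 million cells/mL in complete RPMI 1640 containing 10% FBS, and use uncoated plates.
3. Add human IL-2 to 100 U/mL and IL-33 to 25 ng/mL.
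4. Since you want high numbers, give some wells IL-25 and TSLP as well, each at 25 ng/mL. Buy both, because either one alone leaves the yield unimproved. Keep these wells separate, as their cells are less thoroughly characterized.
5. Culture for five days, topping up medium and cytokines as needed.
6. Count live cells and stain an aliquot for GATA3, ST2 and FOXP3. Multiply the live count by the GATA3+ST2+FOXP3− fraction to obtain your yield.

Expect a mixture, in which slightly more than half of the IL-4-expressing cells carry ST2. Describe them as tissue-resident-like, since their partial similarity to mesenteric fat Th2 cells does not show that they can settle in tissue. On day five, sort live CD4+ST2+ cells from the unfixed remainder and take those into your amphiregulin assay.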